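An enzymologist would naturally assume that a product stays as it was made. But when an enzyme in yeast membranes attaches the fatty acid ricinoleate to coenzyme A, other yeast enzymes quickly split it off. Counting only intact product makes a favoured substrate look poor.

A crystallographer may equally trust a tube of purified single protein molecules, although some proteins slowly pair up in the refrigerator, making a mixture again. In each case, material changes identity while awaiting use.

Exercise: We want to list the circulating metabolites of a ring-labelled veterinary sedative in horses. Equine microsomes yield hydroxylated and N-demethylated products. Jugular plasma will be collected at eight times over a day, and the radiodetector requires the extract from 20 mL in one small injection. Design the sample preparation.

Solution: Reducing that volume means prolonged handling, during which precursors can give way to products. A hydroxylated metabolite, if N-hydroxymethyl, resembles the fragile coenzyme A compound, and N-desmethyl drug resembles the freed acid. The list could come out one short. Adding both forms, as enzymologists do, cannot show which circulated, and unlike protein pairing, the change cannot be expected to reverse.

Extended workup probably causes this loss in human accelerator mass spectrometry profiles, with label recovery unaffected, so check for it in horses. Freeze an untouched aliquot from every time, then concentrate the rest for radioprofiling. Before completing the list, analyze the aliquots by high-resolution LC-MS straight after one cold precipitation, omitting evaporation. Compare metabolite-to-parent ratios with those in the concentrate, and add any confirmed metabolite that it lacks.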